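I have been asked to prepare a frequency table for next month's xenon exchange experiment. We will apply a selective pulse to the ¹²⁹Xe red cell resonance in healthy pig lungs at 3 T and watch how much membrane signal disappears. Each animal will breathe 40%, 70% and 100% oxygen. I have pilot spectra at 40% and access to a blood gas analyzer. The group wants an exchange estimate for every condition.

The red cell peak comes from xenon interacting with hemoglobin, so I am tempted to use one frequency for all saturated blood. But in pigs, unlike people, oxygenation lowers that frequency, apparently even beyond saturation. By 100% oxygen my pulse could miss by about 2 ppm, mimicking altered exchange. I will leave the membrane frequency alone and lower my pilot red cell frequency by 0.01 ppm per mmHg of added arterial oxygen pressure, within roughly 180 to 390 mmHg. That slope is provisional, so I will check it against a spectrum and blood gas at every setting.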